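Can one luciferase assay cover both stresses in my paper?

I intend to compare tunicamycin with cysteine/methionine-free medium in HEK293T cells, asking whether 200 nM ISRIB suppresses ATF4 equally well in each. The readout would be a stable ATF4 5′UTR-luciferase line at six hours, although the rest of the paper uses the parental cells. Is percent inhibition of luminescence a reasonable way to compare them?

That comparison can make unequal effects look identical. At this dose in HEK293T, ISRIB shuts down both reporter and protein induction by tunicamycin. Without cysteine and methionine, it still shuts down the reporter, yet endogenous ATF4 falls only partway.

Make the comparison by immunoblot, in your parental cells at six hours, since those are the cells your paper is about. Run complete medium, deficient medium and 2 µg/ml tunicamycin, each with vehicle or ISRIB. Normalize ATF4 to loading, then ask how much of each stress's increase over the fed level survives the drug. The tunicamycin pair doubles as your test that the compound is active.

Starvation drives the reporter less strongly than tunicamycin does, and that small range might conceal a leftover response, though the idea is untested. Inhibition could also differ with harvest time or between reporter and parental cells. You can proceed without settling this: take the percentages for your paper from the parental blots.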